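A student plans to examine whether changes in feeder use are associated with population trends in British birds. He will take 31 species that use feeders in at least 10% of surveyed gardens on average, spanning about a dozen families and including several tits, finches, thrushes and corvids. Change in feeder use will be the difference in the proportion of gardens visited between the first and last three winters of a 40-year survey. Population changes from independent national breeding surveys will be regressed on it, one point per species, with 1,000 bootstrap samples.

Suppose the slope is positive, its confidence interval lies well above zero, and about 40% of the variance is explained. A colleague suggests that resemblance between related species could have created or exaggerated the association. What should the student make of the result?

Consider what a bird faces on a winter morning. It has burned fat overnight and must find food it can handle before dusk. Its bill and boldness are partly shared with relatives, so your colleague's mechanism is reasonable. But to create this association, one or two families would have to carry most of the slope. You have about a dozen, and relatives often fare differently: goldfinches and chaffinches, or blackbirds and song thrushes, are hardly duplicates. Explaining 40% of the variance gives a correlation of about 0.63, which would remain conventionally significant with only about 11 independent points. Relatedness may widen the interval, but is unlikely to erase it. A phylogenetic regression or dropping each family in turn would show how much it matters.

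That bird must then survive until spring to enter the breeding survey. Feeding could help it do so, but a species increasing for other reasons will also reach more gardens, which could account for much of the slope.

The student should report a credible positive association: species whose feeder use increased most tended to have more favourable population trends. Shared ancestry is unlikely to explain it away, though the regression cannot establish that feeding caused the growth.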